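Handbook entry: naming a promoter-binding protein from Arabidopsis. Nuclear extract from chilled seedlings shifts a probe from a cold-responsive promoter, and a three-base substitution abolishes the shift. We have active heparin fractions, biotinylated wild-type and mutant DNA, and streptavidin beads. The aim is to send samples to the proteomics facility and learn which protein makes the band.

Preclear each half of the sample on the opposite DNA before capture. A single side-by-side pull-down can bury the factor among sticky proteins, and some factor lands on mutant beads, so subtracting control hits may delete it.

1. Bring the fraction to gel-shift salt, add titrated poly(dI-dC) to limit nonspecific binding, and halve it.
2. Incubate one half with mutant beads and the other with equally loaded wild-type beads for an hour in the cold. Both lose sticky proteins, while the second also loses the factor.
3. Assay both supernatants. Activity should survive mutant beads, or this method is unsuitable. If much survives wild-type beads, repeat the preclearing in both halves.
4. Incubate the mutant-bead supernatant with fresh wild-type beads, and the wild-type-bead supernatant with fresh mutant beads. The control now has little factor to pick up.
5. Wash identically and elute in salt steps up to 1 M KCl. Submit the active fraction and its matching control.
6. Rank wild-type-specific hits by spectra and distinct peptides, because background persists.

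Evidence for this design is limited, so confirm candidates by antibody supershift.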